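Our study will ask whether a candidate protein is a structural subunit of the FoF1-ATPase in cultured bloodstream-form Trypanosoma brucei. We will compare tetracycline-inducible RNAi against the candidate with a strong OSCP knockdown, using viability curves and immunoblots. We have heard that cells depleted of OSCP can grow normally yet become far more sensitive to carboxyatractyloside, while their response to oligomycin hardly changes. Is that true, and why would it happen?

Yes, it is true. Cells can lose over 90% of OSCP or Tb1 with normal growth and TMRE staining, while their IC50 falls roughly ten- to seventyfold for carboxyatractyloside and about twofold for oligomycin.

Carboxyatractyloside blocks the ADP/ATP carrier, which imports the ATP that the enzyme hydrolyzes to maintain membrane potential. The likeliest reason for sensitivity to both drugs is that the remaining complexes leave little margin. The gap between the drugs is unexplained: the carrier drops by about half too, and the extra sensitivity might reflect a scarcer drug target or the shortage of ATPase itself. The analysis will therefore proceed as follows.

1. We will induce both lines for four days with 1 µg/ml tetracycline, keeping uninduced partners. Parental cells with and without tetracycline will define background scatter.

2. We will seed 500 cells per well in 200 µl, covering 0.98 to 4000 µM carboxyatractyloside. Because the candidate may not behave like OSCP, we will also cover 9.78 to 5000 ng/ml oligomycin. Every culture will have drug-free wells.

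3. After 72 hours we will add 20 µl of 125 µg/ml resazurin, reading fluorescence 24 hours later.

4. We will normalize each culture to its drug-free wells, fit the curves and divide uninduced IC50 by induced IC50.

5. Even if the candidate gives no shift, we will blot for the carrier and examine FoF1 monomers, dimers and free F1 on blue native immunoblots.

6. We will test function in 2 ml of assay buffer with 5 µM safranin O and 4 µM digitonin, adding 1 mM ATP and reversing the signal with 10 µg/ml oligomycin. This polarization depends on both enzyme and carrier.

A shift alone will count as a lead. We will conclude that the candidate is needed for normal levels of the complex, and advance it to tests of physical association, only if native blots show fewer monomers and dimers and more free F1.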